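Reading hastily, I'd clear a T cell receptor that provokes no TNFα, an inflammatory signal, against normal cells. Yet the same T cells may be discharging their killing granules. Recognition is real, but making TNFα probably takes stronger stimulation.

Counting a mild Newcastle disease vaccine vector by damaged cultures has a similar weakness. Some infected cell lines barely change, so the count comes out low. Both tests demand something beyond the event they stand for.

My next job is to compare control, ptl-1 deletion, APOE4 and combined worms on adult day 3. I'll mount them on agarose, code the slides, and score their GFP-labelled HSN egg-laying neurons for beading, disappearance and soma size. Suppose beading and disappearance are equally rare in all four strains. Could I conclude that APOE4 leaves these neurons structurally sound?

My tally also demands something extra: an injured neuron must start falling apart. Injury short of that would pass, like recognition without TNFα or infection without visible damage, and I could miss both harm and rescue. Beading and loss can track dysfunction by day 3, but inconsistently, and nobody knows why.

What else to score is a fact about these worms. Kinked, hooked or elongated proximal axons resemble guidance errors, but accumulate in adulthood and are partly suppressed by ptl-1 deletion. Soma size won't serve, since the deletion alone makes somas look larger.

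I'll sterilize all imaging groups with FUdR from mid-to-late L4, because internal larvae may distort the neuron, and score axon path in 80–100 animals per genotype. The ranking should match internal hatching in unsterilized siblings. Beading and loss get a separate column, with missing somas confirmed by differential interference contrast.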